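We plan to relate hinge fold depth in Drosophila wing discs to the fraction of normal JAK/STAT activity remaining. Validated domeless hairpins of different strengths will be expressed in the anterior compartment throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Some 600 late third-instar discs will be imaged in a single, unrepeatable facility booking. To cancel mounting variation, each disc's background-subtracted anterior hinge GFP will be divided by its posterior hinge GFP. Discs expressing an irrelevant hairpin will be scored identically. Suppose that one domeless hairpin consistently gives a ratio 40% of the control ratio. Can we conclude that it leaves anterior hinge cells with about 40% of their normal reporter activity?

The measured quantity is anterior fluorescence divided by posterior fluorescence. A value 40% of control means 40% anterior activity only if the posterior signal is unchanged and fluorescence represents activity per cell equally in both genotypes.

Several possible distortions are already handled. Background is subtracted, mounting effects shared by the two compartments cancel, and the irrelevant hairpin controls for the driver, the RNAi machinery and the normal difference between compartments. GFP is stable, but knockdown throughout larval development leaves little opportunity for protein made before knockdown to dominate.

The posterior reference is less secure. It lacks the hairpin, but it shares a tissue and a diffusible ligand with the anterior. Domeless binds and internalises Unpaired, so removing it anteriorly could leave more ligand for posterior cells. Prolonged impairment of one compartment can also alter growth and developmental timing in the other. If posterior GFP rose by 25%, an anterior compartment retaining 50% of its activity would give exactly the observed ratio. If it fell by 25%, the true figure would be 30%. The size and direction of any such change are unknown, but it could scale with hairpin strength and bend the whole dose-response curve. Neither consistency nor 600 discs would expose it, and the control discs have no knockdown to provoke it.

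Geometry matters too. In a projected image, a deep fold stacks more fluorescent tissue into each pixel, so a shallower fold can look dimmer with no change per cell. That would build the outcome being studied into the measure of activity.

The ratio alone therefore cannot establish 40% residual activity, and there is a real risk of miscalibrating the series. The booking should be used to collect confocal stacks with a nuclear counterstain, so GFP can be measured per cell at comparable depths. Genotypes should also be interleaved at fixed settings, allowing unnormalised posterior signals to be compared with controls. If those differ, anterior activity should be calculated directly against control anterior cells.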